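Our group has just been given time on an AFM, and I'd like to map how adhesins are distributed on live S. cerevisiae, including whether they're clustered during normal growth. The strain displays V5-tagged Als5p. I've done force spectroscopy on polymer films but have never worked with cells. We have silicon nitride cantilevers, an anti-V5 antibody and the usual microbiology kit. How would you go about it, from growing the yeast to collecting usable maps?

I'd trap live cells in a porous membrane and map them with anti-V5 on a PEG-tethered tip. The catch is that force on Als5p, from the tip or from cell preparation, can itself trigger clustering, so the first map on a minimally handled cell is your best live evidence of its resting state.

1. Grow the strain and an empty vector control in buffered medium (such as synthetic medium with 50 mM MES, pH 5.5), inducing if needed, and confirm display by immunofluorescence on a separate aliquot. Don't pellet or vortex the cells you'll map. Even one spin with gentle resuspension can activate Als5p adhesion, probably by creating the clusters you're looking for.

2. Filter cells gently, straight from culture, into track-etched polycarbonate with pores around 5 µm. Rinse gently with the same medium, mount with double-sided tape and keep submerged in it.

3. Use cantilevers of about 0.01 to 0.03 N/m. Aminate the tips, attach an NHS-PEG-aldehyde linker, couple antibody at about 0.2 mg/mL with cyanoborohydride in a hood, and quench with ethanolamine. Store wet and cold, and use within a few days.

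4. Calibrate sensitivity on glass in liquid and the spring constant thermally. Locate a trapped cell with minimal contact and choose its crown, avoiding bud scars.

5. Record 32 by 32 curves over 1 by 1 µm, starting at 250 pN contact force and 1 µm/s. Allow 0.5 to 1 µm of retraction, since Als5p unfolds. Score ruptures showing tether stretching, typically at tens of pN for antibody binding.

6. Remap the same area, then a distant one, to see whether probing causes clustering. Aim for at least ten cells across three cultures and several tips.

7. Check that events largely vanish on empty vector cells and with free V5 peptide. Follow a blank map with a positive cell, because a dead tip looks like a perfect negative.

8. Compare clustering against shuffled maps with the same number of positive pixels.

To address normal growth, also map cells fixed directly in culture, which limits rearrangement during handling. Filtering might itself activate Als5p, so suspect handling or probing if only the live cells show clusters. If trapping fails, concanavalin A-coated glass is easier, though it binds wall glycoproteins and could disturb their distribution.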